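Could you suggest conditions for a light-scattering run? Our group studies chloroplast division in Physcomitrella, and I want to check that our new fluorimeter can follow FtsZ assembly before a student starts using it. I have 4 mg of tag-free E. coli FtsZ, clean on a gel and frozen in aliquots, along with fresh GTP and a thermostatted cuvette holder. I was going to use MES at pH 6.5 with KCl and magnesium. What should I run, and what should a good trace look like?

Your MES buffer is a good choice. Buffer selection becomes a problem with recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, which aggregate at acidic or neutral pH and at higher salt, and are therefore assayed in sodium-free glycine at pH 10. The protein in your freezer comes from E. coli and assembles well under conventional conditions, so proceed as usual.

1. Prepare 50 mM MES-KOH pH 6.5, 50 mM KCl and 10 mM MgCl₂, and filter it.
2. Thaw an aliquot on ice, centrifuge it, and measure the protein concentration in the supernatant.
3. Dilute to 12 µM and equilibrate at 30 °C.
4. Set excitation and emission to 350 nm, and record a baseline for two minutes.
5. Add GTP to 1 mM, mix without making bubbles, and keep recording.
6. Repeat with GDP in a fresh sample.

Expect a quick rise with GTP, a plateau, and a decline as the nucleotide runs out. The GDP trace should stay nearly flat. If the plateau outlasts your recording, use less GTP. That pattern shows that the instrument can follow reversible assembly.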